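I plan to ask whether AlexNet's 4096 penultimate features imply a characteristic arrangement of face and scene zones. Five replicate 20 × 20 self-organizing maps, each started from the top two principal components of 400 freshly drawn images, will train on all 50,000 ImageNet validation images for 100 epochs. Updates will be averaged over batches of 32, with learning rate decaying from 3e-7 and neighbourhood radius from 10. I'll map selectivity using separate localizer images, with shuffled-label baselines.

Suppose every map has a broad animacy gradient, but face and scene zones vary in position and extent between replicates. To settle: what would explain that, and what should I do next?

The likeliest explanation is that the maps have barely trained and still show their initial layouts. I should raise the learning rate and rerun before interpreting the zones.

There are about 156,000 batch updates. With the standard averaged update, multiplying by 3e-7 gives a cumulative step of only 0.047. Decay and neighbourhood weighting reduce that further, so units move perhaps 1% of the way towards their targets.

Starting from only 400 images would normally matter little, because training on all 50,000 would reshape the map. Here those sampling differences survive. Animacy is a dominant feature axis that nearly any draw will capture, whereas the second component can shift more, moving the face and scene zones. Arbitrary component signs can also mirror the maps. Beating shuffled labels would not demonstrate learning, since the initialization is already structured.

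I'll compare initial and final weights to confirm this, then try starting rates around 0.03–0.3 and check that quantization error falls and levels off. Only then will I compare zones, after aligning rotations and reflections.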